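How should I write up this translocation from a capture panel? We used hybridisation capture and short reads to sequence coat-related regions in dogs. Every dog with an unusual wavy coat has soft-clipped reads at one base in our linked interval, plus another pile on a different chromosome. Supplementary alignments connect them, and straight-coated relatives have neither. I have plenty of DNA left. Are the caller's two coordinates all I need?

Those coordinates show where reads aligned, and either site could be intact. Capture pulls down fragments extending beyond the baits, including into DNA missing from the reference. If that DNA contains a short repeat, the aligner may park the reads on another copy, in principle on another chromosome, and clip the rest. You would get crisp piles confined to wavy dogs without any translocation.

Collect all associated piles and their mate positions, then search both parts of the reads against the whole genome. A shared repeat or unmatched tails would be suspicious.

To settle it, amplify across each location separately with long-range PCR and sequence the amplicons with long reads. Prime in well-aligned flanks, leave time for unexpectedly large products, and compare both coat types. Use homozygotes if possible, because a heterozygote may yield only its shorter allele.

Polish any new allele, add it at its verified location, and realign everyone. If that single edit clears the piles on both chromosomes, it explains them. If any remain, suspect your assembly or another variant. Meanwhile, report only associated clipping.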